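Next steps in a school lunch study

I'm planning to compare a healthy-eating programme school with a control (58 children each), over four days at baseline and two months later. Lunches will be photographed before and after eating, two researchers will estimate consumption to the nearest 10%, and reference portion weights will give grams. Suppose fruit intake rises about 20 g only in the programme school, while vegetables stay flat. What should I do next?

The gram estimates pass through three steps: photography, visual scoring and conversion by reference weight. Photography may make children more conscious of what they eat, but it happens in both schools at both visits, so most of that effect should cancel.

Scoring is subjective, and two researchers will sometimes disagree. For an 80 g fruit portion, however, one scoring step is 8 g, and a 20 g rise is a quarter of a portion. Random disagreements shrink greatly when averaged over 58 children and four days, while a consistently generous coder cancels out of the change. To create the result, scoring would have to shift by two or three steps on average, only for fruit and only in the programme school at follow-up. That is unlikely when the same two people score both schools, and their paired scores will show the actual disagreement.

Reference weights ignore variation between pieces, and peel or cores can look like leftovers. These errors also largely cancel if similar fruit is served at both visits. A switch in the fruit offered at one school could matter, but nothing described suggests one, and the photographs would reveal it.

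The broader limit is that one school represents each condition, so a local change could coincide with the programme. The baseline and flat control make the programme the likeliest explanation, although they cannot establish how well it would work elsewhere.

The result should therefore be taken as a modest rise in lunchtime fruit intake, about a quarter of a portion, with no detectable vegetable benefit. The measurement method can stay. The next step is to report the difference in change between schools, repeat the measurements at roughly six to twelve months to test persistence, and extend the study to several randomly allocated schools, with a strengthened vegetable component.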